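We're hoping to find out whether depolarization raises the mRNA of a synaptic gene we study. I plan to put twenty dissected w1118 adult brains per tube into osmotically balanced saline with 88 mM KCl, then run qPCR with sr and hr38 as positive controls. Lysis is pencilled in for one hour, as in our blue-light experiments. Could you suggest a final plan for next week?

Your signal will come from mRNA accumulating after depolarization, and in dissected brains it builds more slowly with KCl than with light-driven firing. At one hour, expect shifts of just over one cycle for hr38 and about half a cycle for sr, so a flat result for your gene would mean little. Leave the brains in KCl for 90 minutes and lyse at once. Run equally long saline incubations and freshly dissected controls, and check that hr38 clearly exceeds replicate scatter. The peak time remains uncertain, so add 120 minutes if brains allow.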